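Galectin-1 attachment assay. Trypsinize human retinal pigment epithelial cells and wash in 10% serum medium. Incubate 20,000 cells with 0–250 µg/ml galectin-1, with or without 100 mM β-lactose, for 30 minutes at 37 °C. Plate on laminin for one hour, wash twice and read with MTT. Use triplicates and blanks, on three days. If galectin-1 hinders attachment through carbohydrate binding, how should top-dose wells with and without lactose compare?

Let's start with what makes the colour. MTT reports the number of cells left after washing multiplied by their ability to reduce the dye. If galectin-1 did nothing, we would see a flat dose response both with and without lactose.

Could we get a falling curve because galectin-1 kills cells or slows their metabolism? Lactose might reverse that too, so rescue alone would not exclude it. However, to mimic a substantial attachment defect, the lectin would have to remove a similar fraction of reducing capacity after only 90 minutes of exposure, with free lectin washed away before the dye goes in. Galectin-1 can trigger death in susceptible activated T cells, but such rapid, extensive damage is unlikely in these robust epithelial cells. A look at the washed wells would confirm that low colour means fewer cells, and dye exclusion on a treated suspension would check viability.

Next we ask whether lactose moves the signal by itself. Adding 100 mM raises osmolarity by roughly a third, which could modestly affect attachment or metabolism. It would have to cause a loss comparable to galectin's to hide the rescue, and our zero-galectin wells with lactose measure that loss directly. There is also ample competitor: 250 µg/ml is about 17 µM of binding sites, and 100 mM lactose is thousands of times that and far above its submillimolar dissociation constant. It should largely prevent binding to both cell-surface glycans and laminin.

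So we expect the top-dose wells with lactose to retain more cells and give a clearly higher blank-corrected MTT signal than those without it. They should return close to the lactose-only baseline, while galectin-1 alone falls below the untreated baseline. Expressing each series relative to its own zero-galectin wells will show that rescue, supporting carbohydrate-dependent inhibition of attachment.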